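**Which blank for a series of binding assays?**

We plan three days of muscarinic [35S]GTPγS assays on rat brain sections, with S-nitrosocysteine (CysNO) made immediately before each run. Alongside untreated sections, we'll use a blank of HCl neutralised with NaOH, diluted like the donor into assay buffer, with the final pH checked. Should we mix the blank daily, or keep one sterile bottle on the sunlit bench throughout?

**Best answer**

Most people would worry about pH drift, but your final check covers that.

More interesting is that your control will stand around before use. A control that acquires activity distorts every difference measured from it. This happens with CysNO itself: after two days in light and air, it nearly abolishes receptor-stimulated binding in brain sections, probably through breakdown products. Fresh donor enhances the muscarinic response, and that depressed baseline would exaggerate the enhancement.

For this to happen, though, the bottle must contain something that can turn into an inhibitor. Yours holds salt water, with no donor, thiol or nitrite, and two days of daylight will leave it salt water.

Keep the single bottle, which saves work and gives every run the same blank. Dilute it as planned, subtract each group's basal binding, and compare responses as usual. It needs no extra ageing control.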